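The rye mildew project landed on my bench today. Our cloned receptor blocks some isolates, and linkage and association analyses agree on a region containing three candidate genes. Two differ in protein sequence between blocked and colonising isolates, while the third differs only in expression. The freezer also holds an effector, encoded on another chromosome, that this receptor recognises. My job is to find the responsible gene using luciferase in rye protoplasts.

My instinct is to pair each candidate with the receptor, but why does the known effector map elsewhere? If colonisers express it intact, they may be suppressing the response. Two agreeing maps would simply have found the same suppressor, and my pairs would give it nothing to act on.

So I'll check those reads and put three-component wells in the first run. All three genes stay in, cloned from both isolate classes, without signal peptides because recognition is intracellular.

I need receptor alone (B), receptor with effector (D), receptor with each allele, and receptor with effector and each allele (S), plus receptor-free counterparts. Effector DNA stays fixed, with neutral plasmid filling gaps. If the receptor kills unaided, I'll use less.

Once D falls clearly below B, I can calculate (S − D)/(B − D) for each batch. Partial rescue counts if it is specific to the colonising allele and baselines hold steady. The third gene's identical proteins should behave alike, so any rescue there needs higher expression in colonisers to explain the phenotype. Finally, I'll check the whole panel.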